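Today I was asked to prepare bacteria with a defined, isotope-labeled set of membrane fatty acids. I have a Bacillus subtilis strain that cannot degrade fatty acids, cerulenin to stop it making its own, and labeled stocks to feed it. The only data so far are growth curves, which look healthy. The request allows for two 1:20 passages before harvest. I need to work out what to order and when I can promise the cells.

I can see where two passages came from. The inherited fraction after n passages at dilution D is D^(-n), which gives 0.25%. But that is a best case, since it assumes the cells never make another chain. I should budget for five to eight passages to cover clearance and adaptation, and let GC/MS decide the harvest date. Lingering synthesis might explain the delay, though that is untested. The range itself rests on limited experience in heavy-water minimal medium, so my cultures may differ.

First I will titrate this batch of cerulenin, beginning around 50 µg/mL, to find a dose that stops unfed cells while allowing fed ones to grow. I will make it fresh and add it just before each inoculation.

The feed needs a high-melting and a low-melting chain, so I will use palmitic and anteiso-pentadecanoic acids at 8 mg/L each, carried on 10 g/L fatty-acid-free serum albumin. Any stepwise adaptation to heavy water has to come beforehand.

Each culture will reach an OD600 of 0.8–1.0 before I dilute it 1:20. Beside it I will keep a flask with cerulenin and no fatty acids. If that flask grows, the block has failed. If it stays clear, slow synthesis is still possible.

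The essential booking is therefore instrument time. At every passage I will analyze fatty acid methyl esters by GC/MS, following chains I never supplied, such as the iso-branched species and anteiso-17:0. I will stop only when they are undetectable or below the tolerance we agree on. A plateau will send me back to check the inhibitor.

Finally, I will analyze the harvest itself, because the cells choose their own ratio of the two acids. Any calculation of overall labeling must use those measured abundances. For now, I will order enough for eight passages with controls and call the delivery date provisional.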